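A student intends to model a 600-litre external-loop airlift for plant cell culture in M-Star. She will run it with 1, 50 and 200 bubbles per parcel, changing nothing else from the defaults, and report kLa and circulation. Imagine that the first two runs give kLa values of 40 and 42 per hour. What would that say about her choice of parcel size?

Most people would first compare those two numbers and accept parcels of 50.

Question 1. What would that comparison overlook?

It would overlook a fall of about half in mean liquid velocity. The Higbie kL is almost unaffected and bubble surface area edges up, so kLa looks settled. Parcels of 200 would slow the loop further.

Question 2. Why does the liquid slow down?

Each parcel applies the force of one bubble times its bubble count raised to the third-law coupling exponent. The default exponent, 0.5, gives 50 bubbles the thrust of about seven, and 200 the thrust of about fourteen.

Question 3. How should she reproduce the single-bubble run?

She should rerun with only the exponent changed, to 1, and assess time-averaged velocity and kLa as two separate tests, using measurements too if she has them. Velocity should come back almost exactly at both sizes, but kLa will be low, by a few percent at 50 and by more at 200. She should therefore pick parcels of 50 with an exponent of 1.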